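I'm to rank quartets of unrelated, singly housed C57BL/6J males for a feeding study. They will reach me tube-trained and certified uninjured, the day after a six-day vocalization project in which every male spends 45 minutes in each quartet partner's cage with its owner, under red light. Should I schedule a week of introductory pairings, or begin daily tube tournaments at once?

Secondhand animals make me think of wounds, but the health check answers that. I also notice that I'll be using quick contests on individuals who live apart. Such contests probably can't build much of a relationship, so males acquainted only through the tube may keep reversing for a week, leaving me with meaningless labels.

For that to apply, though, they must lack territorial experience of each other. Counting up the recording sessions, I get twelve per quartet, with every pair meeting in both homes for a suitable time. That is a complete resident-intruder round robin, whatever its purpose, and further pairings would merely repeat it.

I'll begin at once, with two round robins daily for at least seven days. Labs don't all get the same results, so, as with any cohort, I'll compare stability with chance and wait for four identical rankings in a row.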